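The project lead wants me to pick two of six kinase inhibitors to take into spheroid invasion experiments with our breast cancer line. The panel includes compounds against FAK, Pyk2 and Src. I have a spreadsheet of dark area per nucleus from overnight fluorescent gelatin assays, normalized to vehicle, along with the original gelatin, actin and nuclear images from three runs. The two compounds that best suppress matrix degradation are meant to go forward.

Sorting the spreadsheet only works if dark area means digestion for every compound. These kinases regulate adhesion, so some treated cells might tear gelatin that vehicle cells leave intact. Digested spots are small enough that a few tears could push our best inhibitor to the bottom of the ranking.

I will therefore start with coded raw images from every treatment, viewing gelatin alongside actin. Rimless dark spots near puncta will count as digestion, while sharp openings beside bright, gathered gelatin will count as suspected tears. If there are no tears or folds anywhere, the spreadsheet stands.

Otherwise, I will exclude those regions before estimating background, apply one threshold to the rest, and divide digested area by the nuclei in that same territory. Each compound also gets its torn area, fraction of cells excluded and percentage of cells with invadopodia. Since exclusion may remove the strongest responders, I will compare rankings with and without it across runs.

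My visual rules are unvalidated, so any choice that hinges on them needs a GM6001 repeat, where digestion should fade and tears persist. A compound I cannot score will be labeled unquantifiable and left unranked.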